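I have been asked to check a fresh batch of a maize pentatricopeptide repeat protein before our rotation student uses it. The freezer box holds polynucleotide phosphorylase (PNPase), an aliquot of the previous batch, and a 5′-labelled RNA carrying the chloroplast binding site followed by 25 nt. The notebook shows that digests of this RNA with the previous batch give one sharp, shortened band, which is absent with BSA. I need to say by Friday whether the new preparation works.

Do those 25 nt worry me? They would with an untested protein. PNPase that has loaded on a tail can run through a short bound site, apparently pushing the protein off, so a real binder looks inactive. In that case I would end the RNA 0–1 nt past the site and measure full-length survival. The evidence for that comes from one yeast protein, and other labs' experience varies, so each protein needs its own check.

Here the notebook supplies that check. This protein already stops this enzyme on this very RNA, so I will keep the substrate and look for the usual shortened band.

I will titrate both batches side by side under the recorded conditions. A BSA lane will show that the PNPase is active, and lanes containing protein without PNPase will reveal any nuclease carried through purification. If the new batch gives the same band at similar doses, the student can have it. If only the old batch does, I will troubleshoot the preparation.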